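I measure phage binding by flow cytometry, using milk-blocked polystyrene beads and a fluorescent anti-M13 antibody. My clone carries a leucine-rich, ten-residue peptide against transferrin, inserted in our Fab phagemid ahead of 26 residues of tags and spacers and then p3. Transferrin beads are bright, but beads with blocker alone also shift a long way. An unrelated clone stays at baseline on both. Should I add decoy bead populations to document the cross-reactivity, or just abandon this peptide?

Move the same peptide onto a spacer of three alanines and repeat the bead assay before deciding. Short hydrophobic peptides can stick to blocked surfaces when attached to an antibody vector's long tagged linker. Decoy beads would only test that same fusion again, and your unrelated clone shows only that the vector is not sticky by itself.

Use inverse PCR to remove the tag region and any intervening amber codon, so that only the alanines separate peptide from p3. Your anti-M13 stain needs no tag.

Prepare both versions, equalize their virion concentrations, and run serial dilutions against transferrin beads and blocker-only beads. Include each vector without a peptide, and compare median fluorescence at identical settings.

If the blank beads go dim while transferrin beads stay bright, continue with the short construct. If both stay bright, look for affinity to polystyrene or milk proteins. Add spacer length only if transferrin binding is lost.

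Support for this fix is limited and comes from plates, so your side-by-side run is what will establish it for beads.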